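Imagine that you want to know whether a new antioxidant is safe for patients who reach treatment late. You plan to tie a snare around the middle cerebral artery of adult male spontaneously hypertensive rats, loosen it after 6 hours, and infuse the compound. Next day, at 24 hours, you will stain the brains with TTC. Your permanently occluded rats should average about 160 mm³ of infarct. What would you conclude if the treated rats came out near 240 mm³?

Many of you will say that the antioxidant is toxic, because nothing should be worse than an artery that never opens. Yet in these rats, reopening at 6 hours can by itself give about 1.5 times the permanent volume, with more swelling. Your 240 could come from a completely inert compound. Earlier releases won't warn you, since at 2 to 4 hours the infarct roughly matches the permanent one.

So randomize to three groups: antioxidant with 6-hour release, vehicle with 6-hour release, and permanent occlusion with a sham release. Match anesthesia and feeding, watch the flow return, and measure everything blind 24 hours after occlusion onset. Don't count on edema correction to remove the excess.

Labs differ on this result, and your two control groups let you check it at your own bench. If reopening does enlarge the infarct, look again at 7 days or later before saying that more tissue is lost. As for the antioxidant, call it harmful only if it does worse than vehicle released at the same hour.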